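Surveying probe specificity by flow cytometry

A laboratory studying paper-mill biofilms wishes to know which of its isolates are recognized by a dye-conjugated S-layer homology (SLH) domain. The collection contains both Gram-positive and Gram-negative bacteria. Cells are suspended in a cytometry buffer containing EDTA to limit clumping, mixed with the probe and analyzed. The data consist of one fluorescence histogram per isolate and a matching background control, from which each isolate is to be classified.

A common buffer does not affect all envelopes equally. EDTA releases lipopolysaccharide from outer membranes and disrupts S-layers, so it may uncover a ligand on one organism while removing it from another. A histogram at background cannot distinguish a stripped cell from one that never bound the probe, however many events are collected. Such an isolate remains unresolved until it is measured untreated.

1. Prepare two aliquots of washed exponential-phase cells from every isolate. Make no exception for Gram-negatives, which may bind despite lacking the classical SLH ligand.
2. Suspend both in 50 mM Tris-HCl, pH 7.4, and add 10 mM EDTA to one. Keep the other free of EDTA throughout, dispersing clumps by gentle pipetting.
3. Add probe, initially at about 0.16 µM. Incubate for one hour at 37°C and wash twice.
4. Process a tag-only control and a similarly labeled binding-site mutant in each buffer. Establish first that the mutant has lost binding to the native host, because not every substitution near the site inactivates it.
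5. Acquire each pair at identical settings. Inspect samples by phase-contrast and fluorescence microscopy to confirm that the signal belongs to intact cells, since debris can also bind.
6. Compare each aliquot with its own controls and classify the pair.

| Untreated | With EDTA | Interpretation |
|---|---|---|
| Positive | Negative | The isolate is recognized, and binding is EDTA-sensitive. |
| Positive | Positive | An anchored ligand is plausible, though the ligands may differ. |
| Weak or negative | Stronger | Sites may have been masked or occupied. |
| Negative | Negative | Binding to this strain is undetectable. |

To help separate ligand removal from cation dependence, stain a further aliquot after EDTA exposure, washing and replacement of divalent cations.

Support for this precaution comes from qualitative imaging of a single domain, so its importance for another probe must be judged from the pairs themselves. Permeabilization is still suitable when the intended target lies beneath the outer membrane.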